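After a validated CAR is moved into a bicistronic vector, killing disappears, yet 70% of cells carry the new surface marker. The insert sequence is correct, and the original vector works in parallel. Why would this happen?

Most likely the marker is being made but too little functional CAR reaches the surface. Marker positivity proves transduction, and a correct sequence doesn't guarantee that both proteins are expressed well. I would consider these causes, in order:

1. The new arrangement lowers CAR expression. A gene downstream of an IRES is often expressed much more weakly, and a stable marker can look convincing even with a weak promoter. Put the CAR first, use a 2A peptide and keep the original promoter. Even with 2A, CAR protein can be nearly absent for unclear reasons, so verify each rebuild.

2. The junction compromises the protein. Incomplete 2A skipping creates a fusion that may be retained or signal poorly. Even successful skipping leaves a tail on the upstream protein and a proline on the downstream one. Try P2A with a short flexible spacer or swap the order, and check that each surface protein has its own signal peptide.

3. The CAR is lost during virus production or transduction. Repeated sequences can recombine, and cryptic splicing can remove the CAR while sparing the marker, even though the plasmid is perfect. Recode the repeats or splice sites.

The quickest test is to stain cells carrying the old and new vectors with labeled antigen or an anti-idiotype antibody, together with the marker. Compare CAR intensity as well as percentage, in both intact and permeabilized cells.

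CAR found only inside the cell points to trafficking. If it is dim or absent throughout, amplify across the cassette from genomic DNA and cDNA, where a short product suggests deletion or splicing and a full-length one favors weak expression. A reducing western blot for the cytoplasmic region of CD3 zeta will reveal an oversized fusion, and shows total CAR protein if you can't stain the binder. Run both versions beside untransduced cells. A faint or missing CAR band despite clear endogenous zeta near 16 kDa indicates an expression failure.

If surface CAR is normal in amount and size, repeat the killing assay at matched CAR-positive cell numbers, and test whether the marker interferes by adding it separately to the original CAR cells.

To keep experiments moving, use the original vector and detect the CAR directly, cotransducing the marker if you need it.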